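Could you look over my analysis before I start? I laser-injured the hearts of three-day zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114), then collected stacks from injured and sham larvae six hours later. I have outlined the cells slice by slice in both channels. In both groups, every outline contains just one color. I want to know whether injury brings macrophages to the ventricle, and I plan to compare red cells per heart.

Go ahead with your red counts. They would overestimate macrophages if gl23 were also marking neutrophils, which show up as cells evenly filled with both colors and must be scored as neutrophils. That matters at six-hour tail wounds, where you should expect roughly one labeled cell in seven to be affected. Your outlines each contain one color, so there is nothing to reassign. Use the same ventricular boundary throughout, count each red cell once, and compare injured with sham animals, treating each larva as one observation.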